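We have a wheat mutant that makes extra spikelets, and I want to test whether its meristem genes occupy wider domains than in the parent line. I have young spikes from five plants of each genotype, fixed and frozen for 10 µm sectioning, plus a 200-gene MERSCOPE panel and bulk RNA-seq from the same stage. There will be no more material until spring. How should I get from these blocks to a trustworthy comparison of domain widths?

Your comparison depends most on keeping usable slides, so decide now that transparency will play no part in choosing them. Protocols written for animals ask for it, but wheat may never get there, most likely because its walls withstand the clearing reagents. You could exhaust your blocks replacing good sections.

Process both genotypes together, with extra sections from each plant to cover detachment and variable RNA quality.

Begin by recording DAPI-channel autofluorescence at 10×, noting the illumination. Bleach under light in 70% ethanol for 3–8 hours, taking longer where a repeat image at the same settings remains bright. Then hybridize and embed.

Give every slide a single day in clearing buffer containing proteinase K at 47 °C. Afterward, park it in buffer lacking the enzyme at 37 °C for one to four days, until the instrument is free. Do not redigest just because you can see the spike.

When its turn comes, inspect autofluorescence once more, and bleach for a further 3 hours if it is high. Only then stain with DAPI and PolyT and check that both worked. Completed digestion, lowered background and conspicuous nuclei qualify the slide for loading.

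Check the decoded sections before measuring anything. As loose, panel-dependent guides, hope for around a hundred transcripts per filtered cell, blanks at a few tenths of a percent of detections, and a Spearman correlation of roughly 0.6–0.7 with matching bulk data. Familiar markers should sit in their usual tissues.

Finally, measure domain widths in comparable section planes and compare genotypes with the plant as the replicate. Confirm that detection is similar in both, since missed transcripts can make a domain look narrow.

Support for these timings is thin, and they may not be the best ones. With no validated background threshold, you should keep your images and learn an acceptable level from your first runs.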